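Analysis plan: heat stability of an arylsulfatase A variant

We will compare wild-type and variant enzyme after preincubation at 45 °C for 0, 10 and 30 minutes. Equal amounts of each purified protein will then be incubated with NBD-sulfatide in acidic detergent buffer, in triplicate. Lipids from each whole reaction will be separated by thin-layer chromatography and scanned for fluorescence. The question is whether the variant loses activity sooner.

Delivery matters when this substrate must enter living cells: enzyme-deficient mouse astrocytoma cultures acquire three to four times more label with FuGENE HD than with albumin. Our enzyme meets its substrate directly in detergent, so there is no uptake step to improve and no culture medium into which products could escape.

We will calculate conversion as galactosylceramide fluorescence divided by total lane fluorescence, subtract an enzyme-free blank, and normalize each protein to its unheated sample. The standard detergent assay will proceed as designed, without a transfection reagent.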